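A fly larva's muscle responds to each packet of transmitter with a tiny voltage blip. Gal4, the protein used to switch on introduced genes there, shrinks those blips by itself, through an unknown mechanism. Comparison with wild-type larvae blames the introduced gene.

Certain fluorescent probes for proteases also label serum albumin, even with their reactive group removed. Why the label survives on a gel is unknown. Against a probe-free lane, all that fluorescence looks like enzyme activity.

Each tool does something besides its intended job, and omitting the tool hides this.

**Exercise**

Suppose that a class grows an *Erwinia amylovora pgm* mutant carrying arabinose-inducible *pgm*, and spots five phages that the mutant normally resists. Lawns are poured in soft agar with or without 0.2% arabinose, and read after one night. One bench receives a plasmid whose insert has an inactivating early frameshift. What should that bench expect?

**Solution**

It may well see plaques on arabinose. The inducer is a tool like Gal4, with its own effect on the readout, so a dead insert could pass as functional. Unlike albumin's separate band, sugar-dependent plaques can't simply be picked out and ignored.

Arabinose itself makes this mutant susceptible to some phages, although no obvious pathway explains it and bulk exopolysaccharide stays low. Which phages respond has to be measured. Every bench should therefore titrate all five on wild type, empty-vector mutant and plasmid-carrying mutant, on both media. Credit an insert only with plating above that of the empty-vector mutant on arabinose.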